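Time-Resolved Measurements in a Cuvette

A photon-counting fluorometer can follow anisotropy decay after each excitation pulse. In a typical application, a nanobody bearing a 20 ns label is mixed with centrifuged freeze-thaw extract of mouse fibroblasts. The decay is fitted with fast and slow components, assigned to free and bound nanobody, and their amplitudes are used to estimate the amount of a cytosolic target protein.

Digest the extract's DNA and RNA before recording decays. Both persist in clear supernatant and can slow unbound nanobody, which the fit may count as complex. Gating out early scattered light cannot fix a real change in rotation. Incubate EDTA-free extract containing 5 mM MgCl2 with a Benzonase-type nuclease, initially for 90 minutes at 37 °C, then centrifuge. Since the gain varies, compare a nonbinding probe's decay with and without enzyme, and lengthen treatment until it stops changing. Confirm by immunoblot that the target survives before assigning components or detection limits.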